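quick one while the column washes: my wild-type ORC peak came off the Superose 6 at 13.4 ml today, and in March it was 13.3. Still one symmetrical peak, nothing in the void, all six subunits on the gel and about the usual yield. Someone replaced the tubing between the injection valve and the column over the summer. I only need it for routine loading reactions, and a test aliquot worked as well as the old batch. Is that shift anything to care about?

No, that shift is nothing to care about. A difference of 0.1 ml is within normal variation for a Superose 6 over several months, and the new tubing could easily account for it, since a longer or wider piece adds volume and makes everything appear slightly later. A single symmetrical peak, an empty void, all six subunits and normal activity tell you the prep is good.

Pool and freeze it as usual, and note the tubing change in the column log so that 13.4 ml becomes your new reference.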